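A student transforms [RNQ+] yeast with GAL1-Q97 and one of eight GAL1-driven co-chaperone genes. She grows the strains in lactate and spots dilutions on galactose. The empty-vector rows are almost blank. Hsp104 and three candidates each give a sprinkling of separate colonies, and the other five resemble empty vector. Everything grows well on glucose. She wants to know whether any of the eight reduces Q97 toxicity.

She should repeat the test after an overnight galactose preculture and keep the three candidates under consideration.

**1. Why can't she call the screen negative?**

Q97 aggregates in nearly all expressing cells within about six hours, leaving a co-induced helper little time. Even Hsp104 can therefore give only separate colonies. Preculture probably allows gradual loss of Rnq1 seeds and outgrowth of protected cells, although evidence for that mechanism is limited.

**2. How should she run the repeat?**

She should grow fresh, independent transformants from one stock in selective lactate at 30°C, then move part of each culture into selective 2% galactose overnight. Both portions are density-matched and spotted in tenfold dilutions on selective galactose and glucose. She should adjust induction time until Hsp104 grows evenly while empty vector stays inhibited.

**3. What counts as a hit?**

The main criterion is reproducible, uniform growth beyond empty vector in the preinduced set. Colony counts that repeatedly exceed empty vector after direct spotting add support. Retransformation and a check of Q97 expression guard against unrelated escapers.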